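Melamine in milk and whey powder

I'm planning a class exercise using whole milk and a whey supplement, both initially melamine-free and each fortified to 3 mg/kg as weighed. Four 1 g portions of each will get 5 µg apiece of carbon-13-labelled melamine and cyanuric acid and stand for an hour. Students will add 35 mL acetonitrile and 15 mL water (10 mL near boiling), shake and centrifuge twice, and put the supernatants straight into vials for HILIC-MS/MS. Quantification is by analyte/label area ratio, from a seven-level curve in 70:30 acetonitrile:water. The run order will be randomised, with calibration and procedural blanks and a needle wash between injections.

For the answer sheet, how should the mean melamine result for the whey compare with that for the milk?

Each 1 g portion contains 3 µg of melamine, because both products were fortified as weighed, and each receives 5 µg of labelled melamine. The analyte-to-label mass ratio therefore starts at 0.6 in both. In roughly 50 mL of extract, full recovery would give about 60 ng/mL of melamine, comfortably measurable by MS/MS.

Whey powder brings roughly eight times as much solid material as milk, so it could trap more melamine in the protein pellet or suppress ionisation more strongly, especially with no clean-up. To bias the result against a solvent curve, however, it would have to treat melamine differently from its label. The label goes in before extraction and has an hour to mix with melamine that was itself added as a spike, so the two should be lost in the same proportion. Carbon-13-labelled melamine also co-elutes with the analyte and experiences the same suppression. Even if the whey halved both peaks, their ratio would be unchanged and there would still be ample signal. The extra water in the milk cancels in the same way.

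Students may therefore see smaller raw peaks for the whey, and perhaps a little more scatter among its four portions. For the answer sheet, the two means should agree within experimental error, both at about 3 mg/kg.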